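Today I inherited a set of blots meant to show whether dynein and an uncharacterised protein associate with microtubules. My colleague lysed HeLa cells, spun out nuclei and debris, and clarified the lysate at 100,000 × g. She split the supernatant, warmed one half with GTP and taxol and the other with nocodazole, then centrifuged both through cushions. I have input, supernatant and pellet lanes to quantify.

Could anything besides microtubules gain protein in response to the drug? That happens when living cells receive nocodazole and are then extracted on the dish. Their nuclei stay in the residue, and dynein and its partners can accumulate at the nuclear envelope, raising their bands even while tubulin falls.

Here the nuclei were spun out before either drug was added. There is no nuclear envelope in these tubes to recruit anything, so I can read this as an ordinary co-sedimentation assay.

I will use unsaturated exposures, correct for the proportion of each fraction loaded, and calculate pellet/(pellet + supernatant) for every protein. The two fractions should roughly add up to the input. Tubulin should pellet with taxol and remain mostly soluble with nocodazole. If it does, the nocodazole pellet gives my background, and I will subtract that fraction from the taxol value.

A reproducible excess in the taxol pellet supports microtubule association, for dynein and the new protein alike. Because this is a lysate, the association could be direct or through a partner.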